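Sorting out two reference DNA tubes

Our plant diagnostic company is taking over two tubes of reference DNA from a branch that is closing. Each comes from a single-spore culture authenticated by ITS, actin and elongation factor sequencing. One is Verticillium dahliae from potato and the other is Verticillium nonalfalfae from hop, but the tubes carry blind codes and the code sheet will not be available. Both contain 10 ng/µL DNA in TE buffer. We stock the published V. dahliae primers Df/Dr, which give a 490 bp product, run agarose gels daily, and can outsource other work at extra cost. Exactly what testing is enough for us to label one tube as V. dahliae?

The identification has only two possible outcomes, because both cultures have already been authenticated and exactly one is V. dahliae. The test therefore needs only to distinguish that species from V. nonalfalfae, which Df/Dr is designed to do.

Apart from species, the tubes differ in original host, but DNA from single-spore cultures should carry neither potato nor hop inhibitors, nor a mixture of fungi. Concentration and buffer are the same, and the EDTA in a normal template volume is too dilute to impede PCR. Cross-reaction with certain lineages of the hybrid V. longisporum could matter for an unknown field isolate, but that species is not a candidate here.

Storage could have degraded one tube more than the other. However, degraded V. dahliae DNA would produce two blank lanes, and would not make V. nonalfalfae yield a 490 bp band. A failed master mix would likewise leave both blank, while contaminated reagents or permissive annealing would tend to give bands in both. Shared faults therefore reveal themselves. A convincing reversed result would require the true target to fail and the other reaction to be selectively contaminated, and nothing stated suggests either event.

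The pair thus supplies its own positive and negative templates. A separate amplification control or further sequencing would add cost without materially strengthening a clean result.

Run one Df/Dr PCR on both tubes under the published conditions, with the usual no-template control, and resolve it on agarose. When exactly one tube gives the 490 bp band and the control is blank, label that tube V. dahliae and the other V. nonalfalfae. That assignment carries high confidence and needs no further testing.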